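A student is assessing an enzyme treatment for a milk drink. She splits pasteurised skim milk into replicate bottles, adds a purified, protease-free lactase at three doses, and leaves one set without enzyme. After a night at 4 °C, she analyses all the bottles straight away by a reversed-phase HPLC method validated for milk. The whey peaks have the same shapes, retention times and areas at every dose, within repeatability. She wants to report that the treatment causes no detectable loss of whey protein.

A chromatographic peak counts everything the detector sees at that retention time, so its area measures one protein only when nothing else contributes appreciably.

**When does that condition fail in enzyme-treated milk?**

It can fail after treatment with transglutaminase, which joins proteins into new, larger species. These probably elute under the whey peaks, which can then stay level or grow even though whey monomers are being consumed. In such milk, steady areas cannot establish preservation, and a separation based on another property, such as non-reducing SDS-PAGE, is needed to see whether the monomers remain.

**Does anything in her bottles create that problem?**

No. Her enzyme is lactase, which splits lactose into glucose and galactose and does not join proteins together. The preparation has no protease to generate casein fragments, and one cold night gives very little opportunity for the sugars to react with protein. There is thus no pool of cross-linked material to fill in for missing whey protein. The proteins are effectively those of ordinary milk, and the existing validation applies. She has no reason to add gels or nitrogen measurements.

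**How should she calculate and report the result?**

She should first confirm that her standards and blanks pass the routine checks and that the samples lie within the calibration range. She then integrates α-lactalbumin and β-lactoglobulin consistently, converts the areas to concentrations, and corrects for dilution, including the volume of enzyme added. For each protein and dose, percentage retention is 100 × mean treated concentration ÷ mean enzyme-free concentration. The replicate bottles provide the uncertainty, which shows how small a loss she could have detected.

Since her values agree with the control, she can report that no whey protein loss was detected at that precision under these conditions. Her straightforward reading of the chromatograms is correct.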